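A hasty reader, learning that glutaraldehyde reacts poorly with double-stranded DNA, would predict that detergent strips DNA from fixed proteins. Yet short labelled DNA travels with mildly fixed assemblies of the protein p53 through cold detergent gels. Nobody knows whether it is bonded or trapped.

Likewise, adding antibodies to insect brain sections after protease digestion sounds pointless. In expansion microscopy, where digested tissue is swollen in a gel, it can brighten the image considerably, possibly because recognisable fragments remain. Both measurements succeed on whatever the treatment leaves behind.

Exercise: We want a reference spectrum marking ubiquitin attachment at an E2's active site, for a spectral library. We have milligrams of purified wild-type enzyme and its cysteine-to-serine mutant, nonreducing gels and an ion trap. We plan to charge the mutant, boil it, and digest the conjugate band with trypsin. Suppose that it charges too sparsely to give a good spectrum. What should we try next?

Solution: The plan uses a sturdier substitute without trying the original. Such choices often underrate what can be recovered, since a small share of a large supply may satisfy a detector. Here, boiling and digestion correspond to the detergent and protease, and cysteine-linked diglycine to the retained DNA and stainable material. Giving up would probably forfeit an obtainable spectrum.

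With abundant conjugate, thioesters as well as serine esters can survive this workflow. Charge the wild type with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5, alongside the mutant and no-ATP controls. Omit DTT and iodoacetamide. Heat can still remove ubiquitin, so denature the scarce mutant conjugate in SDS at room temperature. Digest both bands and search for 114.0429 Da on cysteine, serine, threonine and lysine.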